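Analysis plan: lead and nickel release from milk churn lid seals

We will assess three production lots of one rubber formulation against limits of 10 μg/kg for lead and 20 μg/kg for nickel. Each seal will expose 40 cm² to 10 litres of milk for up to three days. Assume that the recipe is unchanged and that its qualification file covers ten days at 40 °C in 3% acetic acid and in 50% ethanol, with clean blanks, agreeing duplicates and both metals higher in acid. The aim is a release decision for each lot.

Expose every lot to 3% acetic acid for the full ten days at 40 °C, using that liquid alone. Some elastomers release much more lead or nickel into 50% ethanol, so an uncharacterised dairy seal would need both liquids. Here the qualification file already shows acid to be the worse case for these two elements, this formulation and this exposure.

1. Cut duplicate pieces from each lot and calculate their total surface areas, including the cut edges.
2. Place each piece in its own polypropylene tube and submerge it in 2 mL of the acid per cm². Prepare tubes of acid without rubber, and take these blanks through all later steps.
3. Incubate for ten days at 40 °C. This duration applies because the seals will touch milk for more than a day.
4. Recover the liquid and add ruthenium as the internal standard. Dilute tenfold with 3.5% nitric acid containing 200 μg/L gold.
5. Determine lead and nickel by ICP-MS, and correct for the dilution.
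6. Review the blanks and duplicates as in any run. A raised blank or a mismatched pair requires finding the source and repeating the affected test.
7. Convert the results to service conditions, assuming equal release per unit area. The test has 0.5 cm² per mL, while the churn has 40 cm² per 10,000 mL, or 0.004 cm² per mL. The estimated concentration in use is therefore the measured concentration multiplied by 0.004 ÷ 0.5, which is 0.008.

The report will give measured and converted values for each lot, and will cite the qualification file for the choice of liquid. A lot will be released if its estimated concentrations meet both the lead limit and the nickel limit.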